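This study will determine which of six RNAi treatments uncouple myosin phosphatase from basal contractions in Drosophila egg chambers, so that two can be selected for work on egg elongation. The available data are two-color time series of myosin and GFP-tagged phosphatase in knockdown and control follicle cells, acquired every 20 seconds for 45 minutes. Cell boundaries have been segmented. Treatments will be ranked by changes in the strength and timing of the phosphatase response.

The ranking will rest on phosphatase intensity within the myosin patch. Normally, the enzyme gathers there from elsewhere on the basal surface, leaving the total almost unchanged. Masks spanning most of a cell would therefore make even controls appear uncoupled.

For each centroid-registered cell, a small square will be positioned inside the half-maximum contour of the brightest medial patch in time-averaged myosin. It will exclude junctions, remain fixed in cell coordinates, and be chosen without viewing GFP. As no optimal size is known, several will be tried in a few cells, and the smallest giving a stable delay will define one rule for all genotypes.

Square and whole-cell traces will be corrected for bleaching and scaled to their means. We will report amplitude at both scales, period from the first nonzero-lag local autocorrelation peak, and delay from the maximum of corr[myosin(t), phosphatase(t + τ)]. An inert fluorophore will control for contraction and focus changes.

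Ranking will proceed once controls show local oscillation against a nearly level total. Candidates must alter the local amplitude or delay while myosin continues pulsing.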